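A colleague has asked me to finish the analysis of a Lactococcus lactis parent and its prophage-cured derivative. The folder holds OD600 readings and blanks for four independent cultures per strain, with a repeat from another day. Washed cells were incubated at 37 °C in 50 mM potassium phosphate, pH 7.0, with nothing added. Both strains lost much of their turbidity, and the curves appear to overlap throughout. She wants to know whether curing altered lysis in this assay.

Before trusting overlapping curves, I should consider when they mislead. Triton X-100 can conceal a strain difference by permeabilizing the membrane, and plain buffer at 30 °C can produce so little lysis that there is nothing to compare. These cells were at 37 °C in phosphate alone, and they lysed well. Neither concern applies, so I can analyse the files as they stand.

I will subtract the blanks and convert each reading to percentage lysis, 100 × (1 − OD at that time/OD at the start). Any duplicate wells get averaged so that the independent culture remains my unit of replication. Then I will plot both time courses, estimate the strain difference with its uncertainty, and see whether the two days agree.

If the gap sits within ordinary variation among cultures, I will tell her that curing had no detectable effect on autolysis in this buffer at this temperature. Her question needs no additional run. I will keep the wording specific to resting cells, since these readings do not cover growing cultures or cheese.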